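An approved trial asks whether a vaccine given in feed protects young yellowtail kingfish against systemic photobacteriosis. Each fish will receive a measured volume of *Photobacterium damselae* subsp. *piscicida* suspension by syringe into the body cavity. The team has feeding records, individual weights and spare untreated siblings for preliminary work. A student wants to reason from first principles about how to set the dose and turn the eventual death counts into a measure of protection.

Suppose a fish meets D cells, a fraction f gets inside, and each of those independently has probability p of causing fatal disease. In this simple model, mortality is M = 1 − exp(−fpD).

When undamaged kingfish are dipped briefly, f appears to be tiny and may depend on chance scratches. Increasing D then yields few and inconsistent deaths, which is why such baths call for a 1–2 mm tail cut under anesthesia. Here a syringe delivers the cells, so f is close to one in every animal. Mortality is governed by D, and ordinary titration is appropriate without any cut.

The student should therefore inject the spare siblings with plate-counted tenfold dilutions in duplicate tanks, extending down to very few cells, and choose a dose giving M of about 0.6–0.8. Both trial groups then receive that dose and share tanks in equal, marked numbers.

If proportions V of vaccinated fish and C of controls die, V/C is the share of risk remaining. The percentage removed, called relative percent survival, is thus 100 × (1 − V/C).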